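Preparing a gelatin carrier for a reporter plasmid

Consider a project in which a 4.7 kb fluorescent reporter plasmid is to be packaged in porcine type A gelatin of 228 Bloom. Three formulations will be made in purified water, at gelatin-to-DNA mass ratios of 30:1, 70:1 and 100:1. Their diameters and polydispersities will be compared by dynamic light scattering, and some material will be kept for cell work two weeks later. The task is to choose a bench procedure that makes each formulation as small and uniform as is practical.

The temperature that suits dissolving gelatin is too high for combining it with DNA. Although freshly melted chains might seem best able to form complexes, the 100:1 formulation mixed at 55 °C has over twice the diameter, and a much broader distribution, than the same formulation mixed at 37 °C or room temperature. A worker who pipettes from the hot stock could blame the ratio for a fault of handling.

The cause is unsettled. Melted chains may pack less tightly with DNA, or surplus gelatin may bridge complexes as the mixture cools, in which case lower ratios might suffer less. Cooling beforehand works at 100:1 in either case, and it is a cheap precaution for the other two formulations.

Begin by dissolving gelatin at 3 mg/mL in purified water at 55 °C. Let the stock come down to 37 °C. Meanwhile, prepare plasmid in water at 100 µg/mL for 30:1, about 43 µg/mL for 70:1, and 30 µg/mL for 100:1, and warm these solutions to 37 °C. Add each to an equal volume of the cooled gelatin and vortex at maximum speed for 1 minute. Measure all three after the same time at 25 °C.

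Both 30:1 and 70:1 give small, uniform particles, the former slightly under 200 nm. Do not interpolate between them, because charge is nearly balanced at 50:1 and that mixture aggregates.

Once particles exist, heat becomes useful. Protamine-coated 30:1 particles ordinarily grow within days, but they retain their size for three weeks in cold water if they have first been repeatedly heated and chilled. For the cell work, therefore, take the 30:1 preparation mixed at 37 °C through four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, with rapid cooling each time. Coat it with protamine and store it in water at 4 °C.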